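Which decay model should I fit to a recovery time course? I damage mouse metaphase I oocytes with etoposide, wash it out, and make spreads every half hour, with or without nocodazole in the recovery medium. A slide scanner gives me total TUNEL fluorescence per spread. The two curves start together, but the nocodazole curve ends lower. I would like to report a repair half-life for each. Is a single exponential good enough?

No model will turn that nocodazole curve into a trustworthy repair half-life, because detection probably worsens along it. As damaged bivalents sit without microtubules, they lose their organisation, and TUNEL can fade although breaks remain. Blocked enzyme access is the likely, unproven explanation. Matching starting values cannot exclude this, and neither can a drug-only series, since the change develops when damage and spindle loss are combined during recovery.

Go back to the scans and plot the fraction of cruciform bivalents against time. Add SMC3 and SMC4 staining in the next run. Wherever the arms differ structurally, stop treating their fluorescence as comparable.

Next, collect oocytes for comet assays at matching times, including undamaged ones in both media. Lysis removes the access problem. Use alkaline comets, plus neutral ones for double-strand break kinetics. At each time, calculate (recovered − undamaged)/(freshly damaged − undamaged) for each assay and replicate. Call repair faster only if the tails also shrink faster.

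With scans alone, describe a signal decline that probably reflects reduced labelling, and leave the repair rate open.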